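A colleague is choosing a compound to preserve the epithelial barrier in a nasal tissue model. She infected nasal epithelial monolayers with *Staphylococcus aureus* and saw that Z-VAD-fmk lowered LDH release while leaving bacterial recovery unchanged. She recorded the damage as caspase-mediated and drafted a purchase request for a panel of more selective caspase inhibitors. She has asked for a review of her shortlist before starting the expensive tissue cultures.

Moving from a broad caspase inhibitor to selective ones is standard practice, but it assumes that the first compound worked through caspases. Here it may have worked on staphopain A, the bacterium's own protease, which drives apoptosis-like epithelial death and is sensitive to Z-VAD-fmk. Greater selectivity could discard the very activity that saved her monolayers. Unchanged recovery fits either explanation, as early bacterial growth does not rely on this enzyme.

I recommend holding the purchase. The cross-inhibition evidence is biochemical, so she needs to establish its relevance in her cells. She should obtain wild-type, staphopain A-deficient and complemented strains and test each with drug and vehicle, allowing extra time for the mutant to cause lysis. After correction for matched uninfected wells, protection is 1 − (drug LDH / vehicle LDH). Continued protection against the mutant reveals some other target, whereas its loss leaves both direct inhibition and downstream caspases possible.

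Caspase knockouts should decide whether the panel is worth buying. Any compound she then selects should also be titrated against purified staphopain A, using a fluorogenic substrate.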